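How far can a familiar number be trusted in unfamiliar subjects? Mice commonly bury about half the marbles in a cage, and anxiety drugs are judged by reducing that count. Nursing mothers kept with their pups bury almost none, so a test designed around the usual baseline cannot reveal a decrease.

Replication speeds borrowed from other species suggest that slow-growing bacteria contain few partly copied chromosomes. Yet a single insert near the replication origin can read high enough to mimic a duplication, probably because copying is slow too. One estimate is too high and the other too low, but each makes the new case resemble the old.

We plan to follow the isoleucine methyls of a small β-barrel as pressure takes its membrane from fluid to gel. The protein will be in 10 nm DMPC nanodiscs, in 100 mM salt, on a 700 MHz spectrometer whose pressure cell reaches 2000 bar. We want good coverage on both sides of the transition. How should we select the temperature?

The familiar number here is the melting point of pure DMPC, and it too would impose its source's habits on an altered subject. The protein changes the lipid's baseline as pups change the mother's, though by an unrelated mechanism. Aiming for 1000 bar, we would choose about 42 °C, and might find no clear transition.

A single barrel raises the gelation pressure by about 600–650 bar, worth roughly 10 °C. Simulations suggest that two of its four or so lipid shells remain disordered. Estimate the midpoint in bar as 60(T − 25) + 625, for T between 25 and 35 °C, which points to 31 °C. Scan loaded and empty discs there in 100 bar steps, equilibrating for 15 minutes each, and assign phases from the loaded discs' acyl-chain inflection.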